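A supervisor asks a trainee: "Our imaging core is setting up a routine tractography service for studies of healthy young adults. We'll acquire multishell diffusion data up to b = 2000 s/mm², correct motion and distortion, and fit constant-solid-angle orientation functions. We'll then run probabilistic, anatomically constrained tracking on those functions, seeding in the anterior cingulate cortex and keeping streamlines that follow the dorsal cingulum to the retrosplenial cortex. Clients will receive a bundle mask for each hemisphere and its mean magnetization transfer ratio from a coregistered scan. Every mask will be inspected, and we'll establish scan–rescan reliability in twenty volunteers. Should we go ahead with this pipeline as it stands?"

Let's start with what the tracker needs. Probabilistic tracking works best on sharp orientation functions, and constant-solid-angle functions at b = 2000 are broader than those from spherical deconvolution. We should therefore expect more dispersion and poorer separation of shallow crossings. That would matter if we were following a small pathway through the centrum semiovale, but the dorsal cingulum is a thick, coherent bundle that dominates its voxels. Its main neighbour, the corpus callosum, runs roughly at right angles to it, which is the easiest arrangement to resolve.

Could streamlines still stray? Some will, but we keep only those that follow the dorsal cingulum to the retrosplenial cortex, which removes callosal escapes. We also stop short of the difficult turn into the temporal lobe. Anatomical constraints need reliable tissue segmentation and alignment with the diffusion images, and healthy young brains with motion and distortion corrected are the setting they suit best.

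Next we ask what the output claims. Many cingulum axons join and leave along the way, so an end-to-end streamline need not represent a continuous axon, and cortical seeding has its own biases. Those would undermine a measure of connection strength. We are supplying a mask and a mean, however, and these only require us to locate the bundle.

That leaves the magnetization transfer ratio. Misregistration or generous edges could mix in grey matter or callosum, but a mean over a long bundle is fairly tolerant of a few boundary voxels. Inspection will catch gross or consistent anatomical errors, and the twenty rescanned volunteers will show how much the remaining variation moves the number. The ratio is not specific to myelin, but we are reporting it simply as what it is.

The remaining risk is small for this tract, population and deliverable, and the planned checks address it. We should go ahead with the pipeline as it stands.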